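A quick reader of spacecraft dust spectra could underrate phosphate in salty ice grains. One recording mode misses the sodium line that helps define a grain as salty. Chloride and carbonate grains remain recognisable by other peaks, but phosphate grains probably slip out of the class. A classification requirement can thus make one kind of real object seem scarce.

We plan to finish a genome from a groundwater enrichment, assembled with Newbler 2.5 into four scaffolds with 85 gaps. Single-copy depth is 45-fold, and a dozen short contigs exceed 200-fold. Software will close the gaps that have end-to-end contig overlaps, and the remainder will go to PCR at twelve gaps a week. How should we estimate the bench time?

The schedule rests on an automatic classification whose failures are never reviewed. If some valid cases cannot show the required feature, the failures will be swollen with them. Terminal agreement is our sodium line, and repeat bridges are our phosphate grains. The deep contigs are collapsed repeats, which often end in DNA from just one of their locations and so align incompletely at the rest. We would book weeks of needless PCR.

The dust analyst can confine the comparison to complete spectra, but we need every gap, and must repair the awkward cases. Search 1,000 bases of each gap-facing flank against all contigs, using over 95% identity in the aligned segment as a working threshold. Admit correctly oriented hits entering the gap even if the repeat's tip diverges. No limit on tip length is established, so inspect each alignment. Trim the tips, favour the unique flanks, and merge overlaps once. Schedule PCR from what is then left, allowing for ribosomal operons and long arrays of short repeats.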